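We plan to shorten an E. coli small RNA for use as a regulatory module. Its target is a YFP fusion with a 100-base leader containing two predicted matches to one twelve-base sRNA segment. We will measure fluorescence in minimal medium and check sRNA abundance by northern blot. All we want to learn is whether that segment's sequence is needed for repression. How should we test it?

Best answer: An unstable variant could mimic lost function, but your northern covers that. More interesting is that you'll be altering a part with two possible jobs, which ordinarily risks crediting the whole loss to one.

The same sRNA bases can indeed bind two sites. In a compensatory test, repairing just one can give a false negative, so sites need compensating singly and together. Your mutation may well break both duplexes too, but you aren't assigning the loss to either. The segment is needed whether it acts through one site or two.

Simply substitute bases across the segment, preserving the predicted fold. Compare variant, wild type and empty vector on the unchanged reporter. Lost repression at normal sRNA abundance means you should keep the segment.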